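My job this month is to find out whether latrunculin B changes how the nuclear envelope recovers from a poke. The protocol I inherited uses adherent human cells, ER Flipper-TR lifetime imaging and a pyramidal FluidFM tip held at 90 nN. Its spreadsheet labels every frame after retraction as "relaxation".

Pulling that pyramid out will probably stress the cell again, sending envelope and ER lifetimes above their indented values. I can't call that relaxation. I'll switch to a sharpened cylinder, which avoids the rise, loads more locally and can uncover actin effects that a pyramid hides.

The evidence is slim, so I'll pilot both shapes at similar stiffness. In each region, I'll subtract the final in-contact lifetime from the first one after retraction. An increase beyond untouched-cell drift and held-probe creep gets recorded as probable withdrawal stress and excluded from relaxation fits.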